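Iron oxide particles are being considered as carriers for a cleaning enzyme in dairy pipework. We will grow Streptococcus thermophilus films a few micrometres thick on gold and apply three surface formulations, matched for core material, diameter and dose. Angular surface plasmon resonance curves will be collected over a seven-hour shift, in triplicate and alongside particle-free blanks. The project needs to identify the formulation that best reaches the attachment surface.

Formulations will be judged by how much shallower they make the plasmon dip. Absorbing particles near the gold raise its minimum reflectivity, whereas its angle also responds to loosening of the film. The angle can decline for around eight hours regardless of entry, which would cover our entire shift.

1. We will fit the bottom of every dip for reflectivity R and angle θ, preserving the intensity scale, and dose after both plateau.
2. For each quantity, we will subtract its value at dosing and then the blank's change.
3. The largest, fastest lasting gain in R will identify the leader, provided it exceeds blank and replicate scatter.
4. Negative angle shifts will not be reported as film removal or failed delivery.
5. We will not track the waveguide signal, since it can fade entirely in such thin films.

Support for this readout comes from a different, narrow system, and structural changes can also raise R. We will therefore check depth confocally with labelled carriers and follow the leader for 48 hours, looking for θ to exceed baseline.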